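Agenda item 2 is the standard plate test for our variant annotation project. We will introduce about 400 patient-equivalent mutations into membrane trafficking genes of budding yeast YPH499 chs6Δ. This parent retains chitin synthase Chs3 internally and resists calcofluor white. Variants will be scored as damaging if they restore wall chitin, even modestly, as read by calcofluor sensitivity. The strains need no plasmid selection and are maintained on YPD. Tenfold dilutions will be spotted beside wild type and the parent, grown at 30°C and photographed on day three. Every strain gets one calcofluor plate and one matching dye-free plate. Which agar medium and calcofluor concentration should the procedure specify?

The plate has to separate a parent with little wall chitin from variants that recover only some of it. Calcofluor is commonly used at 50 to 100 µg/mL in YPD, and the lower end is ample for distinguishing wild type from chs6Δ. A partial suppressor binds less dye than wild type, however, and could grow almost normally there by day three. When calcofluor reaches a growing cell, it binds new chitin and disturbs wall assembly. Whether growth stops depends on how much chitin is being made and how well the cell copes with the damage. Trafficking mutations could alter either, so doubling the dose might select variants that merely cope badly. Could the growth conditions make a small chitin difference more visible instead?

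Nothing in the set-up says which medium would do so. That had to be learned by plating, and it rests on few strains. Partial suppressors that look resistant on YPD at 50 µg/mL can show sensitivity on synthetic complete agar at that dose, whereas YPD at 100 µg/mL can inhibit mutants with no added chitin. Chitin tends to run higher on synthetic medium, though the cause is unknown. A known weak suppressor spotted on both agars would reveal the difference.

Specify 50 µg/mL calcofluor in synthetic complete agar, buffered with one-tenth volume of 0.7 M potassium phosphate, pH 7.0, to keep the dye dissolved, plus its dye-free counterpart. Faint effects may still be missed, so check chs6Δ apl6Δ against the parent before scaling up.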